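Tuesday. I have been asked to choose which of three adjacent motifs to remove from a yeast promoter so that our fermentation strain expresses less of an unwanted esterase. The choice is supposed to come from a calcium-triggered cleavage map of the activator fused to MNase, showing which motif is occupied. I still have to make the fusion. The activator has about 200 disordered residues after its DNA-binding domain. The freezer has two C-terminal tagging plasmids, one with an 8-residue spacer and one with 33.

My first thought was the 8-residue plasmid, but the disordered tail would supply most of the slack, so I should expect little sharpening. Short linkers can also lose cleavage where a domain holds the terminus away from DNA. I will use 33 residues, confirm calcium-dependent cutting, and try the N-terminus if I need another pattern. Evidence on linkers is limited, so any short version gets tested beside the long one. Before recommending a deletion, I will compare the promoter with the average profile at isolated, oriented motifs and mutate each candidate separately.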